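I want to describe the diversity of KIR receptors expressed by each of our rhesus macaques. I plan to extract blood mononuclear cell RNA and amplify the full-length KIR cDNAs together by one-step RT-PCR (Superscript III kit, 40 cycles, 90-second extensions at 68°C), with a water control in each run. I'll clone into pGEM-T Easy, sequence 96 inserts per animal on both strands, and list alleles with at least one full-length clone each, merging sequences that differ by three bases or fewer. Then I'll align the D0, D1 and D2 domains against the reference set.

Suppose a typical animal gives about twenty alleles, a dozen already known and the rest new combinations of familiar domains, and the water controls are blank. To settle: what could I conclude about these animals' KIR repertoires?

Let's follow the molecules through the tube. We have many closely related KIR transcripts sharing primers and long stretches of near-identical sequence. Superscript III copies them, but can also stop early or switch templates. The polymerase then leaves some strands unfinished. Ninety seconds is nominally enough, but over 40 cycles the primers and enzyme become limiting while product accumulates. An unfinished strand can anneal to a different KIR and be completed, giving us one allele's D0 joined to another's D1 and D2.

Next, late cooling steps pair full-length strands from different alleles. pGEM-T Easy accepts those heteroduplexes, and the E. coli can repair their mismatches into further mosaics.

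Would our checks notice? Water has no templates to recombine, and sequencing both strands faithfully reads whatever was cloned. Merging within three bases absorbs most point errors, along with some real alleles, but leaves chimeras standing. Macaque KIRs really do exchange domains, yet we need only eight artefacts among 96 clones, about 8%, to explain every novelty. That is entirely plausible under these conditions.

So we can conclude that each animal probably expresses the dozen known alleles, as an incomplete inventory. We cannot claim twenty alleles or extensive domain shuffling, and many of the new combinations are probably artefacts. Let's check whether they are singletons with both apparent parents in the same animal, then repeat from fresh RNA aliquots with fewer cycles, longer extensions and a proofreading enzyme. We should accept only sequences recovered from independent reactions, ideally supported by genomic DNA or relatives.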